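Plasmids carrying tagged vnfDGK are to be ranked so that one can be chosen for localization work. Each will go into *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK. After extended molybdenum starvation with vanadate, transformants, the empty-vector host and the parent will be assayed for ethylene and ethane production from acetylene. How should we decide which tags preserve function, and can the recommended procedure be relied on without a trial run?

The depletion and gas assay below work as written. The empty-vector host cannot be trusted as a negative control without a trial. Under these conditions the double deletion makes about as much ethylene and ethane as its parent, so a dead construct can look like a full rescue.

1. Check the host's deletions by PCR, and blot derepressed samples for NifDK, VnfK and VnfG, so that host activity is not mistaken for a strain mix-up. A tagged band shows expression but does not prove function.
2. Scavenge residual Mo from molybdate-free, nitrogen-free medium containing 1 µM vanadate by adding Mo-starved wild-type cells for one hour. Acid washing alone leaves traces. For the ammonium version, follow with 28 mM ammonium acetate and a second hour. Spin, then filter into polypropylene.
3. Drain cellular Mo stores with at least three passages in the ammonium version. Wash and derepress in the nitrogen-free version, starting at OD600 0.3, for 8 hours at 30°C. Verify depletion of the cells by ICP-MS.
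4. Before testing any tags, compare host and parent with and without 1 µM Mo, adding cell-free blanks and a ΔnifDK culture. This is the essential trial, because it shows whether there is any loss to rescue.
5. Seal 5 mL of culture and 1.5 mL acetylene in a 26 mL vial and shake for 30 minutes at 30°C. Inject 500 µL of headspace onto Porapak N (50–80 mesh) at 60°C to resolve both products.
6. Check sensitivity before calling ethane absent, since it will be only around 0.6% of ethylene in depleted host and parent. Added Mo gives both about eight times the ethylene and no detectable ethane.

Growth on N2 would need its own trial as a substitute readout, because nobody has established whether the host's activity supports growth.

If the depleted host is at background and the parent is active, rank the plasmids against it. If the host is active, do not subtract it or choose a tag from these gas readings alone.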